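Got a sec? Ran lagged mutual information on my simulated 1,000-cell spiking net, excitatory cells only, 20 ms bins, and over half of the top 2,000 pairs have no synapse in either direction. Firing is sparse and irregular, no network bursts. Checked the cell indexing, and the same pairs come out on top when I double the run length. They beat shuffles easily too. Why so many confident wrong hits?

Most likely many are anticorrelated. MI also rewards a spike predicting silence, so even among excitatory cells, unconnected negative pairs can crowd the top. The dependence is real, so it survives shuffles and longer runs.

Binarise the trains and count the four combinations of source state and next-bin target state. Multiply each score by the sign of n11*n00 - n10*n01, keep the positive pairs and recheck precision. If few top pairs were negative, or false hits remain, I'd suspect:

1. Shared input makes two cells covary, typically with a correlogram peak straddling zero. Include external drive and unanalysed inhibitory cells when looking. Finer bins and conditioning on the common parent help.
2. Two-step chains peak at about twice the single-synapse latency. Restrict the lags, or condition on the middle cell.
3. Raw MI favours active cells. If a few dominate your list, rank by z-score against jittered surrogates.

In your weight matrix, count shared parents and two-step paths, weighted by strength, for the false hits and rate-matched unconnected pairs, and see which is enriched.

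At 20 ms, direct and indirect effects share a bin, so rerun with 1 ms bins at lags covering your synaptic delays plus a few milliseconds, against spikes jittered by about 5 to 10 ms. If delays vary, take the sign at each correlogram's peak, checking that true synapses stay positive. If precision stays poor, fit a regularised Poisson GLM per target, using its own history and all its candidate inputs together. Also count the true synapses in your sample, since that caps how many of the top 2,000 can be right.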